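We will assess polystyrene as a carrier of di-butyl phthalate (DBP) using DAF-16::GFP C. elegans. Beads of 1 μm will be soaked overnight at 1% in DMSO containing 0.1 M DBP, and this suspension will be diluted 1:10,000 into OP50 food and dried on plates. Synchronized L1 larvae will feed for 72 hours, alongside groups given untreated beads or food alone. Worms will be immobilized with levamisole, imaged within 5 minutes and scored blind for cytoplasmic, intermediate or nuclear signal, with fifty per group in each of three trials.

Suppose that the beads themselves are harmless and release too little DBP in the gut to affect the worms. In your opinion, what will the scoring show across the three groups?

A larva on the treated lawn meets the soaking liquid as well as the beads, because nothing is washed away. After dilution, its food contains 0.01% DMSO and up to 10 µM DBP. That much DMSO is negligible, but the free DBP could act without any carrier. However, it can spread into the agar during drying and three days of feeding. Assuming 100 µL of food on 10 mL of agar, it would average roughly 0.1 µM. Bacteria will retain some locally, but DAF-16 usually needs substantial stress to move visibly, and this dose is unlikely to supply it.

By 72 hours the worm is a hungry adult, and an exhausted lawn would drive DAF-16 into its nuclei, so food must remain plentiful. It is then lifted off and paralysed. Prolonged mounting also activates the reporter, but five minutes is generally short enough to preserve its state on the plate.

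I expect all three groups to score alike, with mostly cytoplasmic signal, some intermediate and little nuclear. If the DBP group does shift, test bead-free soaking liquid at the same dilution before crediting the beads with delivery.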